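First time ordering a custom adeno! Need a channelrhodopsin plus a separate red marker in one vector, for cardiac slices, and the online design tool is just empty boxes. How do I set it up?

A good default is E1/E3-deleted human Ad5 carrying CMV, ChR2(H134R), P2A and mCherry, in that order. Fill the boxes like this:

1. For the promoter, choose CMV for strong, quick expression, or cardiac troponin T if it must be myocyte-specific and you can accept less.
2. For the first gene, choose humanised ChR2(H134R), with a Kozak sequence and no stop codon. It responds to blue light around 470 nm.
3. For the linker, choose P2A, which gives two separate proteins. If there is only one gene box, enter all three parts as one reading frame.
4. For the marker, choose mCherry with a stop codon. Imaging it around 580 nm barely activates the channel.
5. Add an SV40 or BGH polyadenylation signal unless the backbone supplies one.

If the tool offers a ready-made mCherry cassette with its own promoter, that works too, though red then tracks channel expression less closely. In that case use unrelated promoters, such as CMV and EF1α, and different polyadenylation signals. Two CMV promoters in tandem, even one human and one simian, can recombine during production and delete the gene between them. Check that the library opsin isn't already fused to YFP, and have the vendor review the map.

Order purified virus at 10^10 infectious units per mL or higher, in small aliquots for -80°C, and arrange biosafety approval before delivery. Start with about 10^7 and 10^8 units per slice in a small surface drop, and check at 48 hours. Expect mostly superficial expression, and add a stock mCherry-only virus as your light control.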